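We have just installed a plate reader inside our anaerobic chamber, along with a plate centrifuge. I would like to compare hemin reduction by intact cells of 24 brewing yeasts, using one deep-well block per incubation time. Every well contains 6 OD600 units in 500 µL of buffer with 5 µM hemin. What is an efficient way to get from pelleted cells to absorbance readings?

Most people would dispense standard 40% pyridine reagent onto all the pellets and read when convenient. At that strength, however, the ferrous signal grows after the incubation has ended, most likely through leakage from injured cells. Pipetting order could then masquerade as a strain difference.

Use separate blocks for washing and mixing, with deoxygenated, ferricyanide-free solutions and pyridine-compatible plastics.

1. Preload the mixing block with 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH per well.
2. Suspend the pellets in 600 µL of **10% pyridine** in 0.2 M NaOH. Handle only as many as you can start spinning within 1–2 minutes.
3. Transfer 500 µL of cleared liquid to the mixing block, making 20% pyridine. Carry over no cells.
4. Read sealed aliquots repeatedly, then once more with excess dithionite.

Rank strains by the slope of 100 × A557 without dithionite / A557 with it against incubation time, after baseline correction.

Support for these concentrations is narrow, so check the first and last wells for drift. Even flat readings cannot rule out a quick burst of reduction during washing.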